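Masking in functional MRI is meant to remove everything outside the brain, which it does by discarding dim parts of the image. When EEG equipment darkens real cortex, that goes too, and the untested region appears inactive. Inspecting the mask reveals the gap. In general, a blank result says nothing about territory excluded beforehand.

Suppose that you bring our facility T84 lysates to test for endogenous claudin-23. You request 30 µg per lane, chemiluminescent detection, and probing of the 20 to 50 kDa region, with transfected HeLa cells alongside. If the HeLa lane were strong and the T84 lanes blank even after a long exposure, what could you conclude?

You could conclude little, because the request fixes in advance where a positive may appear, and anything exceptional is then recorded as missing. Your window is the mask, and the remaining membrane is the discarded cortex. Longer exposure cannot recover it, so reporting no expression would risk a false negative.

A transfected control doesn't locate a native claudin. Claudin-23 is found at 32 kDa in transfected HeLa, yet at roughly 130 kDa in T84, probably as an SDS-stable oligomer. Since support for that position is limited, ask us for full-lane imaging from 15 to 250 kDa. Supply equally confluent samples from a non-silencing control and two independent knockdowns, and we will assign the band by its loss on depletion.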